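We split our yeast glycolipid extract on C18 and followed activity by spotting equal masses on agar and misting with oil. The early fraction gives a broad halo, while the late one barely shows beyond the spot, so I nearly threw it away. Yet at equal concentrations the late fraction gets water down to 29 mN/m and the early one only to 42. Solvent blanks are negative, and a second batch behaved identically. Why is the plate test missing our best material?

Your late fraction is probably too hydrophobic to travel far on agar. Halos reflect mobility as well as activity, and late C18 fractions tend to aggregate and stay where they dry. Keep it, and let tensiometry guide the purification.

1. To test for poor mobility, put equal masses directly onto an oil film on water. Strong clearing by the late fraction would implicate the agar step.
2. Poor redissolution may contribute, especially if you see a residue. Spot the aqueous solution that gave 29 mN/m alongside an equal mass from solvent, and switch if the halo improves.

For the next column, track fractions by oil displacement or drop collapse, then compare surface tension curves from about 1 to 500 mg/L. Retest any other halo-negative fractions you still have.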